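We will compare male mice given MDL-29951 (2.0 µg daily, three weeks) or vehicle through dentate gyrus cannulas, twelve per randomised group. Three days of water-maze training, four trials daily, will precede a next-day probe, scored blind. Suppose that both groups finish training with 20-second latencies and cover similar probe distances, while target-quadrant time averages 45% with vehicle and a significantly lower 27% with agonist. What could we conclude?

Chance occupancy is 25%, so vehicle mice at 45% favour the target, whereas treated mice at 27% show little preference. Poor swimming could lower a probe score, but similar distances and final latencies argue against a motor or motivational deficit. Cannulation is shared by both groups, and scoring is blind. Equal latencies can arise from different search strategies, so we will not claim that spatial learning was identical. We will also attribute the effect to the compound without naming a receptor, since this GPR17 agonist also blocks the NMDA receptor glycine site. We would conclude that repeated dentate gyrus MDL-29951 impairs next-day spatial memory in male mice, despite preserved escape performance.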